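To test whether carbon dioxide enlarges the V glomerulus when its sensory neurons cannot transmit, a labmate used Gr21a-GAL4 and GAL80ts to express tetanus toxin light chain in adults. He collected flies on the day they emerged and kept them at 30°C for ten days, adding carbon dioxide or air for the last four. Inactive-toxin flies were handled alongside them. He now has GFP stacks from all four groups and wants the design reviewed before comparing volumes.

A labeled volume is the space filled by fluorescent axons, so it reflects their health as well as their growth. Tetanus toxin can damage those axons, particularly when it is expressed strongly in young adults. If his active-toxin flies show no enlargement, injury could be masking it. The inactive construct cannot rule this out, as it lacks both the harmful and the silencing action.

He should rerun with temperature treated as a dose. Flies should stay at 17°C from rearing until about eight days after emergence, then spend only four days at 27.5°C with carbon dioxide or air. Both genotypes need that schedule, with each volume divided by its own genotype's air median.

Support for these settings is limited to one receptor class, and some damage may remain. He should therefore score beading, breaks and axon loss blind before measuring, and confirm blocked transmission in projection neurons. The lowest dose that blocks is the one to keep. Any plasticity unique to newly emerged flies will be outside this design.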